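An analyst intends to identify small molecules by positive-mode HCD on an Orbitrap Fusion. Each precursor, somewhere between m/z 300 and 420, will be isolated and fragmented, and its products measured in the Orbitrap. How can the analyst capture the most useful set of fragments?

Most people would scan from m/z 50 to catch everything. Yet fragments must be detected as well as formed, and a Fusion can under-record those above about 5 × L, where L is the lower limit. With L = 50, that boundary is 250, below these precursors. Raising L should raise it.

Support is only qualitative and varies among laboratories, so alternate L = 50 and 85 several times on a standard near 400, changing nothing else. If absolute signals above 250 grow while those at 85–250 stay level, use 85. If they do not grow, use 50.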